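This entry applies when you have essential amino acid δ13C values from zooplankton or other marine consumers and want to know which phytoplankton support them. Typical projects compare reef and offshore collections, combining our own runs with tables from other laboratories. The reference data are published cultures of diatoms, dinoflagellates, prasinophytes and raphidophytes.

A quick analysis of the shared columns can label prasinophyte-supported animals as diatom-supported, or the reverse, and obscure a difference between reef and offshore feeding.

1. Look for Ile in every dataset. With only Leu, Lys, Phe, Thr and Val, those two algae overlap. A gap in Lys alone leaves all four groups separable.
2. Subtract each sample's mean from its values, using one amino acid list throughout, because different lists give incompatible means. Then drop one column, which is now redundant.
3. Run linear discriminant analysis on the cultures with all six and with your list, recentring each time. Published accuracy applies only to the published panel.
4. Read the cross-validated errors for every pair. Averages hide merged groups, and the Ile effect is known from one library only.
5. Where groups merge, obtain the missing measurement or pool them. If you need their contrast and cannot remeasure, compare centred amino acids between consumer groups instead.
6. Check distances to clusters and report resemblance only, because even unmatched animals receive labels.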